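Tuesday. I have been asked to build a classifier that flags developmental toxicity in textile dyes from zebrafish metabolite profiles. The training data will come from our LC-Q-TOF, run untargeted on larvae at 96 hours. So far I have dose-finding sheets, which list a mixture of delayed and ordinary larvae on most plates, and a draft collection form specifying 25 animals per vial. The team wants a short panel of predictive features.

My classifier needs a meaningful label on every sample. What would I call a vial holding seven delayed larvae and eighteen ordinary ones? The ordinary ones may resemble controls and dilute the signal, and no model can recover the individuals afterward.

Those 25 animals are meant to secure coverage, yet one larva can supply as many filtered features as ten on a sensitive Q-TOF. Not every lab finds this, so I'll try one, two and ten, checking counts, metabolite identities and precision.

Unless singles clearly lose, I'm changing the form to one larva per vial. I'll expose in individual wells, score before freezing, and take 8–12 per condition across both appearances. Each gets freeze-dried, milled in 500 µL of 80% isopropanol and spun down. Spare controls become a pooled reference at one larva equivalent for filtering and batch scaling, after which I'll divide by same-clutch control medians.

Before training, I'll color a PCA by phenotype. If severe delay dominates, my panel might simply be measuring slow development.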